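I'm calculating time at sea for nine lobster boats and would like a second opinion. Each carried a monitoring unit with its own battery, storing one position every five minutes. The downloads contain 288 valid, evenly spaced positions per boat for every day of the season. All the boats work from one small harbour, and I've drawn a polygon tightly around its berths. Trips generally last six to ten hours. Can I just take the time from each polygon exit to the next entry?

Yes, that is the right calculation for these data.

Polygon splitting goes wrong when units stop reporting around a port visit. With no position inside the harbour, consecutive trips get joined or their ends get mistimed. People with such tracks have to infer the visits from distance, speed and the length of the silence, and corroborate them with landing receipts.

Your 288 evenly spaced positions a day are exactly what an unbroken five-minute schedule produces. Every stay at the berth is therefore on record, and there is nothing to reconstruct.

Sort each boat's positions by time and label them as inside or outside the polygon. Take the last inside record as departure and the next inside record as arrival, then subtract. Discard apparent trips of about four records or fewer, which usually come from a position wandering back and forth across the edge. Since the polygon is tight around the berths, the run to its boundary adds very little. Allow about two reporting intervals of error, or ten minutes, which is small beside a six-hour trip.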